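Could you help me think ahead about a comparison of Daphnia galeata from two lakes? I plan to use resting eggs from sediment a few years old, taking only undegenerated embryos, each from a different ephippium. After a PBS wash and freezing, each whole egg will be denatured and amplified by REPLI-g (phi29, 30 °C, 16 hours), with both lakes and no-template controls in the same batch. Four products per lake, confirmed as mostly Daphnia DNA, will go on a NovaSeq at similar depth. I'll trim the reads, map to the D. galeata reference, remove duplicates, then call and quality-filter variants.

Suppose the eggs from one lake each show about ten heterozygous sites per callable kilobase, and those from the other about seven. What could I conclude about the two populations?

If I imagine this comparison turning out wrong despite clean blanks and mostly Daphnia reads, my first suspect is amplification. Neither check would reveal phi29 favouring one allele and making heterozygous sites look homozygous. To turn ten into seven, though, it would have to lose an extra 30% of those sites in every egg from one lake. That happens when starting from a few genome copies, but a resting egg is an arrested embryo of roughly a thousand cells or more, so both alleles start well represented. Poorer preservation in one lake could reduce the usable template, but hardly that far in intact embryos only a few years old. I'd expect a small loss shared by both lakes.

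The other thing those checks can't see is ancestry. D. galeata hybridises with D. longispina and D. cucullata, whose reads would also map and count as Daphnia. Occasional recent hybrids should produce outliers or a wide spread, so four similar values per lake argue against them. Older introgression could contribute, but that would be real heterozygosity, affecting my explanation of the difference without erasing it.

So I'd conclude that the first lake's eggs really are about 40% more heterozygous, at 1.0% against 0.7%, most likely reflecting greater genetic diversity in its recent sexually reproducing population. Each egg comes from a separate fertilisation and samples a great many loci, so four consistent genomes per lake are informative. I'd make the comparison over sites callable in all eight and confirm that allele balance centres near one half. I couldn't yet attribute the difference to population size, gene flow or inbreeding. For that I'd look for long runs of homozygosity in the less heterozygous eggs and for tracts of sister-species ancestry in the others.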